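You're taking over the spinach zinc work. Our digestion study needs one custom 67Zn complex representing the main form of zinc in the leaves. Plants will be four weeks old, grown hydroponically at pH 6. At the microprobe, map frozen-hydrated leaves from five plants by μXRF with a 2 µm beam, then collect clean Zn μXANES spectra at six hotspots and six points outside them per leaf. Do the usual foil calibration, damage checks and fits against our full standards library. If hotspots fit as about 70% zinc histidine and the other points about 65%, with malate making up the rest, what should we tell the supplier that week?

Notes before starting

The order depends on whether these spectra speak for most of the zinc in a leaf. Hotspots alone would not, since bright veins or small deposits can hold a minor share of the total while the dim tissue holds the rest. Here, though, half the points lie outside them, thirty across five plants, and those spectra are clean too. But why are they clean? A 2 µm beam needs a fair amount of zinc to give a good spectrum, so those points may be moderately enriched themselves. Their agreement with the hotspots would then say nothing about the dilute tissue, which could hold most of the zinc on another ligand. If the sampled intensities account for a share w of leaf zinc, the fits guarantee only about two thirds of w as histidine, and I don't yet know w.

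I'll tell the supplier to wait, because ordering histidine now risks buying a minority form. I'll collect bulk XANES on matched leaves, kept frozen and intact under a broad beam, fit it with the same standards, and order whichever complex dominates that spectrum.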